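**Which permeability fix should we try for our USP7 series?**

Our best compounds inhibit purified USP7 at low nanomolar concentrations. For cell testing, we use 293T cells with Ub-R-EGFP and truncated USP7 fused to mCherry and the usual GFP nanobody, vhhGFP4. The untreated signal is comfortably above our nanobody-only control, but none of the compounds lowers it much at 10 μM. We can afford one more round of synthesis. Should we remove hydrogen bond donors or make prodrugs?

**Best answer**

Hold off on both, because you could get those readings from compounds that enter cells perfectly well. That nanobody grips so tightly that an attached USP7 preserves most of the reporter even when its active site is disabled. Your control misses much of this effect because it lacks the enzyme portion.

Make a catalytically dead version of your fusion. If it is nearly as bright as the active one, the assay has little room to show inhibition, and no baseline correction will create more.

The repair is a single nanobody substitution, R35Q. Numbering schemes differ, so look for the arginine directly before the conserved tryptophan in framework 2. This retains useful recruitment while making fluorescence depend on catalysis. Verify that active enzyme now far outshines the dead and enzyme-free versions at equal mCherry, and that FT671 reduces the signal.

Then repeat your titrations in stable pools for 16–24 hours, normalizing to untreated cells. Compounds that remain weak deserve direct permeability, efflux and stability measurements. Let those guide the synthesis.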